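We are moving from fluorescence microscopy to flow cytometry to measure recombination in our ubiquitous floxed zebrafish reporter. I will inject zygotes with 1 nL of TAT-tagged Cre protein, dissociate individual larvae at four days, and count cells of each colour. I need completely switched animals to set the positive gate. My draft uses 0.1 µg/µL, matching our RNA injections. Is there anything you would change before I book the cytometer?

The share of switched cells depends steeply on the mass of protein injected, probably because protein, unlike Cre made from RNA, is never renewed. Your draft supplies 100 pg, so expect essentially unswitched larvae. Load 1 µg/µL and inject 1 nL into the cell to deliver 1 ng. About two thirds of carriers should then be healthy and fully converted. Err towards 2 ng, since 0.5 ng mostly makes mosaics and marked toxicity is expected around 10 ng. Cytometry may reveal unswitched cells that microscopy misses, so check for the original colour before setting your gate.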